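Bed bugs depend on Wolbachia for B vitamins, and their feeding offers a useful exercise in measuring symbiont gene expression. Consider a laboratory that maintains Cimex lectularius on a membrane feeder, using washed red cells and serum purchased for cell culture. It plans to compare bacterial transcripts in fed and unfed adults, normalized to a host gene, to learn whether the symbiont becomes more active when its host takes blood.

Serum sold for cell culture is often heat-inactivated, and that processing is an experimental treatment. In Aedes albopictus, it can remove an early rise in Wolbachia transcripts. The evidence is limited and may not extend to bed bugs, but a flat result with heated serum would leave the question open.

A matched comparison settles it. Confirm symbiont carriage, obtain unheated serum, and divide each donor's supply. Hold one half at 56°C for 30 minutes and keep the other fresh. Check both by hemolysis assay, then mix each 1:1 with the same washed cells. Run both meals alongside unfed controls, beginning with four pools of five abdomens per group, at six hours and later.

Calculate 2^−ΔCt, where ΔCt is the groEL Ct minus that of a validated host reference. DNA qPCR distinguishes bacterial growth from increased transcription. Estimate every pairwise contrast with a confidence interval. Unheated versus unfed best represents natural feeding, unheated versus heated reveals the effect of processing, and heated versus unfed supports conclusions about that diet alone.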